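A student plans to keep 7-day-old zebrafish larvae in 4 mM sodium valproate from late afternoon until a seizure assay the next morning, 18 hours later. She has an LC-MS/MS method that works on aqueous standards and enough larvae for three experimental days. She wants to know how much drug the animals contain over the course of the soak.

At seven days, these larvae have working livers and kidneys, and their uptake and elimination rates may change overnight.

**1. What levels should she expect?**

She should plan for roughly 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours, at only about 1–3% of the bath, or 40–120 µM. The familiar curve C(t) = Css × (1 − exp(−kt)) assumes fixed rate constants and cannot fall. Assuming a steady climb toward the bath level could overestimate her morning value more than tenfold. Evidence for the decline is limited and laboratories differ, so she must check it in her own fish.

**2. How should she measure them?**

She should sample at 5 and 30 minutes and at 1, 3, 8 and 18 hours, pooling at least six larvae per sample on each of three days. Every pool gets the same wash, such as 15 seconds in 1% bovine serum albumin. She also needs a dip-and-wash control, because carryover of 1% of larval volume can equal the signal.

Standards in larval matrix should cover tissue levels of 4–400 µM, with extract concentration = tissue concentration × pooled mass / extract volume. Her last extract may be as dilute as her first. Assuming a density of 1 g/mL, she divides ng/g of valproic acid by 144.2 to obtain µM. She should fit a plateau only if one appears.

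**3. What would a low morning value mean?**

It would not prove metabolism. She should assay the final bath, check its pH, look for metabolites and score larval health, since toxicity may contribute. Seizure protection can persist as levels fall, so she should measure it at matching times. Whole-body values will not establish brain exposure.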